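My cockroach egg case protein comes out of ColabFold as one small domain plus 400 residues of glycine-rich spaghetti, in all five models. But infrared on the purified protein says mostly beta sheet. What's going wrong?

Suspect the alignment first. ColabFold's default MMseqs2 search can leave glycine-rich repeats almost unaligned, giving spaghetti in all five models because they share that alignment. There are three explanations worth considering:

- The alignment is too shallow. If the coverage plot drops over the repeats, search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, starting at 50% coverage and 20% identity. Merge the hits with any related cockroach sequences, confirm the repeats gained depth, and rerun with 12 recycles. This may not help, and AlphaFold can invent solenoids, but a recurring fold is worth testing even at pLDDT near 50.
- The sheet forms between chains. Glycine-rich structural proteins often become ordered as they assemble, which a single-chain prediction misses. In that case, study the assembled material.
- Sample preparation created the sheet. Drying, concentrating or precipitating the protein can all do this, so if you measured a film or powder, repeat in solution.

The quickest bench test is far-UV circular dichroism on a fresh, hard-spun sample, at 0.1 to 0.2 mg/mL in 10 mM phosphate in a 1 mm cell. Measure A280 before and after spinning to see how much you lose. A minimum near 198 nm suggests the sheet formed on drying or aggregation, but doesn't prove disorder, as polyglycine-II structure looks similar. One near 218 nm supports sheet in solution, and SEC-MALS will then distinguish monomers from assemblies.

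If the protein won't stay dissolved, try thioflavin T staining and X-ray diffraction of the solid, which can also test a predicted fold. Also revisit your infrared spectrum: a sharp band near 1620 cm⁻¹ favours intermolecular sheet, whereas native sheet usually lies around 1630 to 1640 cm⁻¹.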